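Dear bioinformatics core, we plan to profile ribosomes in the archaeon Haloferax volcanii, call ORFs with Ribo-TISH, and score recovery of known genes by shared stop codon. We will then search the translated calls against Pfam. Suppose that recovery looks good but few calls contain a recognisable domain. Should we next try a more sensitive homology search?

Your two measures ask different things of a call: one checks its end, while the other needs its body. An endpoint test passes truncated objects, so their failure surfaces later and gets blamed on the next tool.

In bacteria, Ribo-TISH mostly reports short fragments inside genes. If it does so in Haloferax, recovery would be overstated and many calls would be too short to hold a domain. For an archaeon that is only a suspicion, but it is cheap to test.

Since any in-frame fragment shares its gene's stop, that match can't establish recovery. Rescore with `bedtools intersect -u -s -f 0.7 -r`, giving known coding regions as `-a` and calls as `-b`, so that each must cover 70% of the other. Repeat at 0.01 and 0.9. If recovery collapses, check for nested fragments in a browser. If it holds steady, move on to the more sensitive search.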